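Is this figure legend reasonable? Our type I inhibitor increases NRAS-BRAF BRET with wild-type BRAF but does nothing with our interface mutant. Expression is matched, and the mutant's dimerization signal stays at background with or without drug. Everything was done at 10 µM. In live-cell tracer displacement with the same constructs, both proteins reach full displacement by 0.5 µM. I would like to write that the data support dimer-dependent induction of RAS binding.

Comparing a mutant with wild type tests the role of dimers only if the drug occupies both proteins, and yours does. Your legend is fine.

The time to worry is when an interface substitution lowers affinity enough to leave the mutant partly empty at the working dose. BRAF R509H, for instance, can bind type I compounds several times less tightly, probably because the interface and the pocket are conformationally linked. A flat response could then just be a curve that has moved to the right, and you would need binding measurements for that compound before reading anything into it.

Your live-cell displacement settles this. Both constructs plateau at a concentration twenty times below the one you used, so any affinity difference has no practical effect on occupancy. There is no need to purify kinase domains or push the dose higher. You have also shown that the mutant really fails to dimerize under treatment.

Go ahead and plot the responses side by side, include the displacement and dimerization panels, and keep the word "support".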